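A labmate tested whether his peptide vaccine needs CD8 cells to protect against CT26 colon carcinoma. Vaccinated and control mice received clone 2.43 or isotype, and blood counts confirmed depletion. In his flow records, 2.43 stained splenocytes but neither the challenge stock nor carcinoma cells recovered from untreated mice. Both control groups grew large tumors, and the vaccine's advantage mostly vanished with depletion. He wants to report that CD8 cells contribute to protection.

His reading is sound. Depletion can mislead when a tumor carries the antibody's target, because direct suppression can disguise lost immunity. Here the depleting clone bound neither cultured nor recovered carcinoma, and the positive control worked, so the standard analysis applies.

For each antibody condition, he should subtract the vaccinated group's mean log tumor burden from the control group's. The isotype difference minus the depletion difference estimates the CD8 contribution. He can report that value with its confidence interval and conclude that protection depends largely on CD8 cells.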